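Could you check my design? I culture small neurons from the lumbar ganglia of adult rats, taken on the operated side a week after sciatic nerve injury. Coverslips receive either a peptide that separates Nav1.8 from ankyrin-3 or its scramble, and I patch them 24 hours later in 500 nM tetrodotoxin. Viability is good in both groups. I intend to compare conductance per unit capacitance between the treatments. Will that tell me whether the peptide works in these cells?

Yes, run the comparison as planned. This kind of peptide can appear inactive in resting neurons from uninjured animals, which need cAMP stimulation just before recording to reveal an effect. Your cells come from the injured side, so the injury has already supplied the responsive state. You need no added stimulation.

Alternate peptide and scramble coverslips on each day, keeping time in culture equal. Hold at −70 mV and deliver 100 ms pulses from −60 to +60 mV in 10 mV increments. Adult neurons can have large currents and therefore large voltage errors, so compensate series resistance by 60–80% and exclude poorly clamped cells by a rule set beforehand.

For each cell, calculate Gmax = Imax/(Vtest − Vrev), using peak current density, the voltage at that peak, and your sodium reversal potential. Estimate the treatment difference with each rat's culture as a block. A confidence interval wholly below zero supports activity. An interval that rules out your smallest worthwhile reduction counts against the peptide, and anything between calls for more recordings.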